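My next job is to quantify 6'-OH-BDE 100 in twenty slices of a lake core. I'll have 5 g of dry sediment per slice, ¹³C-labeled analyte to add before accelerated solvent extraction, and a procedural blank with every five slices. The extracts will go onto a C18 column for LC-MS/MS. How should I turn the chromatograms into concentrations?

Contamination is the usual fear in trace work, but those frequent blanks should expose it.

What gives me pause is that I see the molecules only after treating them harshly. Any active processing step may generate species that the specimen never held. PCR on entirely unspliced plant bZIP60 template can give a small peak at the spliced size, probably because hairpins disturb copying.

For me, the processing is extraction, and a new species would be made at the analyte's expense. If I ignored it, recovery would look poor and the weakest slices might look empty. The PCR artifact gets subtracted, but mine would need adding back.

The particular fact I need is that 6'-OH-BDE 100, labeled or native, partly becomes an unidentified OH-pentaBDE eluting just ahead of it, more so after this extraction. I'll measure the offset using an extracted matrix spike and a solvent standard. In every injection, the labeled channel will tell me where the pair sits, and I'll require coelution and the confirmation transition for native peaks. My ratio will be both native areas together over both labeled areas together, for calibrants and blanks as well as slices.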